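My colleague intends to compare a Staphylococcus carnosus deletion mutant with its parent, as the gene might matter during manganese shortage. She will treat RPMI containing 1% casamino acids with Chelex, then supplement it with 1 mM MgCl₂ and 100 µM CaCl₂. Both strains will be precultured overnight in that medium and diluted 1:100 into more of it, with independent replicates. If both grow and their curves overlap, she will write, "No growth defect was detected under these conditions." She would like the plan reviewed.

Run the comparison as written, and use that sentence if the curves agree.

A negative result of this kind deserves suspicion when the manganese-free medium has been given an iron salt or a trace mix containing iron. The Staphylococcus aureus ΔrsaC mutant shows why: it falls behind wild type without manganese, iron and zinc, but catches up with only 1 µM iron. Other mutants might be missed the same way, so a recipe containing iron calls for a parallel comparison without it.

Her supplements, however, are just magnesium and calcium. Manganese, iron and zinc all stay out after the Chelex treatment, and the overnight culture uses the same medium, so she will not be carrying over an iron-rich broth with the inoculum. She has already chosen the condition that a reviewer would ask her to add.

Her wording also fits the evidence she will have, since it describes growth in this medium. Separate metal add-backs would help interpret a defect, but they are unnecessary for reporting that none appeared. I approve the plan without changes.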